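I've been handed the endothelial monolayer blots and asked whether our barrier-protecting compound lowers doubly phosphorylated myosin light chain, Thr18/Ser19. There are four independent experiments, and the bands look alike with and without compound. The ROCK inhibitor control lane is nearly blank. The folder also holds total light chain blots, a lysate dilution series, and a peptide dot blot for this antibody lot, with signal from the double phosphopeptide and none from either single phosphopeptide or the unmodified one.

With two adjacent sites, I need to ask what happens to the signal when just one phosphate comes off. If the antibody still bound, accumulating single form could make up for disappearing double form. I would then have to capture the digested peptides and measure each by mass against a labelled partner.

The dot blot settles that question. This lot binds only the double form, so a molecule that loses either phosphate drops out of the band. The Western measures exactly what I was asked about, and ordinary densitometry will do.

I'll use the dilution series to pick exposures in the linear range, subtract background, and divide each phospho band by its total light chain band. Then I'll calculate compound/vehicle within each experiment and summarise the four log ratios with a confidence interval. The ROCK inhibitor lane shows that the assay can register a decrease.

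If the numbers match the appearance, I'll report no detectable reduction in the double form under these conditions, and state how large a reduction the interval still allows.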